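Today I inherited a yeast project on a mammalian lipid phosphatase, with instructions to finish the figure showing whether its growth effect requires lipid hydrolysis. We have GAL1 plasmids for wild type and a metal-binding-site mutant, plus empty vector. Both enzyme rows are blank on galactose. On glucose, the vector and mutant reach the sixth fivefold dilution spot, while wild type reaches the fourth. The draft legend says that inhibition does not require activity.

An enzyme works repeatedly, so the little that escapes glucose repression can be enough to slow a cell. After induction, there may be so much protein that a crippled version does the same. I therefore cannot defend that legend with two empty galactose rows. The useful contrast appears on glucose, where two steps suggest about 5^2, or 25-fold, poorer growth with the intact active site.

Before trusting it, I need to exclude uneven input. I will pick several new transformants, maintain them in selective glucose throughout, and equalize them at OD600 1.0. Then I will spot 4 µL of a fivefold series on both sugars, including the vector, and read them after three to five days at 30°C.

If only wild type lags on glucose again, and a brief induction confirms mutant protein, my legend will say that the result supports catalytic dependence. I have not measured either leak or residual hydrolysis, and excess mutant protein might harm cells another way. Assaying the mutant in vitro will tell me whether it retains activity.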